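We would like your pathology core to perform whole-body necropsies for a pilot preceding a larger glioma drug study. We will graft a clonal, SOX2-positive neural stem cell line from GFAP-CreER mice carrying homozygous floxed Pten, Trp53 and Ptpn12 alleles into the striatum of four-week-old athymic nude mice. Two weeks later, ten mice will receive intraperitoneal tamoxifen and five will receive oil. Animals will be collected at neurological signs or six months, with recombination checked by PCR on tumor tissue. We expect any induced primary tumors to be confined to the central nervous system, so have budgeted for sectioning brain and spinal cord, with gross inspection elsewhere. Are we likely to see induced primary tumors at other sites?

The main reason to expect tumors elsewhere would be that intraperitoneal tamoxifen acts throughout the body and GFAP drivers are active in some peripheral cells, including non-myelinating Schwann cells and enteric glia. In the donor strain, deleting these tumor suppressors could therefore produce peripheral primaries. Here, however, only the grafted cells carry CreER and the floxed alleles. The nude hosts have nothing to recombine, wherever the drug goes.

The question then becomes whether grafted cells could be outside the central nervous system when induced. Neural stem cells can migrate through brain tissue or enter cerebrospinal fluid, but those routes lead chiefly to the brain, meninges and spinal cord, which the planned sections cover. Reflux along the needle track could seed the scalp, and an established glioma could occasionally metastasize in an immunodeficient host. These would represent graft spillage or spread, and an appreciable mass would be visible at necropsy.

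SOX2 expression might suggest a teratoma risk, but it is a normal feature of neural stem cells and does not imply pluripotency. The line's clonal origin also argues against a contaminating non-neural population. Leaky recombination or transformation in culture could produce tumors without tamoxifen, but these would still begin at the graft, and the oil group and tumor PCR provide a check on that possibility.

Finally, nude mice followed to about seven months of age may develop an occasional spontaneous lesion, such as lymphoma, and intraperitoneal oil can cause granulomas. Neither would be a Cre-induced tumor, and the planned PCR would help distinguish a host tumor from one derived from the graft.

Induced primary tumors at other sites are therefore unlikely. Brain and spinal cord sectioning with gross inspection elsewhere is appropriate, and the pilot should proceed as budgeted.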